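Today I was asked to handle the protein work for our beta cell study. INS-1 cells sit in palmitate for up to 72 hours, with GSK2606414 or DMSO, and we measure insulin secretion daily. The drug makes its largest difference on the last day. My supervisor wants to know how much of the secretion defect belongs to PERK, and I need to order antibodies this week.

Most people would start with PERK and ATF4 antibodies, assuming that IRE1α holds steady or compensates. But IRE1α phosphorylation can fall too. In Zika-infected A549 cells, this drug partly lowers it at 48 and 72 hours, though not at 24, and adjusting the dose does not appear to separate the effects. I cannot assume that carries over to palmitate, so I will check.

I am ordering antibodies against PERK, phospho-IRE1α, total IRE1α and tubulin. Every secretion measurement gets matched lysates, with and without palmitate and drug, alongside thapsigargin controls with and without drug. Disappearance of the slow PERK band will show inhibition. ATF4 and spliced XBP1 can vanish while the sensors stay phosphorylated, so they count only when palmitate plus DMSO shows them.

For IRE1α, R is phosphorylated signal over total, and percent inhibition is 100 × (1 − R with drug / R with DMSO). I will examine totals and test paired log ratios across at least three experiments. Any change calls for titration, and inseparable effects mean reporting both and repeating the secretion assay after PERK depletion.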